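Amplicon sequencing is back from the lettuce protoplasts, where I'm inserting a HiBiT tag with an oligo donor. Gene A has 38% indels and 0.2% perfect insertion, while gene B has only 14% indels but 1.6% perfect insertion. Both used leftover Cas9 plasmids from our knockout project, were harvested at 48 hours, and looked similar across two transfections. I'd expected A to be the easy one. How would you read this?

My first suspicion is that guide A cuts too far from the insertion point. Knockout guides usually target early coding sequence, without regard to where a tag belongs, and oligo insertion falls steeply beyond about 10 bp from the cut. The indels only show that A cuts well.

I'd check these in order:

- Map each cut, 3 bp upstream of the PAM, against its donor. If A is distant, choose a closer guide, even a weaker one.
- See whether the tagged allele retains the guide target and PAM. Tagged reads with indels at the cut suggest recutting, which a silent PAM or seed change should prevent.
- Search the raw reads for HiBiT in both orientations. Many partial tags or faulty junctions suggest end joining or poor oligo quality, so try a purified, phosphorothioate-protected donor. Intact tags missed by the pipeline mean it needs the expected allele as a reference.
- Look for one dominant deletion in A, suggesting that microhomology repair is outcompeting insertion. Changing guide is the easiest fix.

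Next, I'd test two guides at A's insertion point with both donor strands and 40 to 50 nt arms, keeping B as the positive control and adding a donor-only sample. If there's no nearby PAM, try the other terminus or Cas12a. B's 1.6% is respectable, so keep that design.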